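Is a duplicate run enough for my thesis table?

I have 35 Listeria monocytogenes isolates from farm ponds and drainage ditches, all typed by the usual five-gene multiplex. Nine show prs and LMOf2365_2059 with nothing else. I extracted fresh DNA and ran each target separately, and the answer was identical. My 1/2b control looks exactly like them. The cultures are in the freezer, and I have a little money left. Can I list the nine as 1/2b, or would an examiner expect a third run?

What stands out is that this particular band pair came from surface water, where two other groups produce it. One is sequence type (ST) 782, a 4b clone lacking LMOf2365_1900. The other comprises 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Their antigens are unchanged, so the key misnames them. Your repeats show that you detected the genes correctly, and a third run would only show that again.

Spend the money on sequencing the nine. Use core-genome multilocus sequence typing (MLST) to see which references of known serotype they cluster with. Do not copy the software's PCR-serogroup field, which reads the same markers as your gel. Serotype 1/2a falls in lineage II, but ST782 shares lineage I with true 1/2b, so identify the clone as well.

You could instead send live cultures for complete O and H serology. If both options cost too much, screen with seven-locus MLST. Give the table separate columns for bands, serotype and supporting method, and label anything unverified "PCR profile IIb, serotype unconfirmed."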